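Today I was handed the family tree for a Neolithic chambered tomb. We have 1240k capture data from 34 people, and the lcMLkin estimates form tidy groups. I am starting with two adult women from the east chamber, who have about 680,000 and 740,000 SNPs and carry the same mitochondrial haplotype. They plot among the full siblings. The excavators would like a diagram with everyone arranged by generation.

The natural first move is to draw them as sisters because k0, the fraction of the genome with no allele shared by descent, is near 0.25. But lcMLkin can overestimate k0 enough to put a mother and daughter there, even at this coverage. How often is unknown, so I will check every first-degree pair before drawing anything.

I will impute each person separately with GLIMPSE, run ancIBD, and plot the count of segments over 12 cM against their total length. A mother and daughter should share almost all of the autosomes in a few long pieces, and sisters about three quarters in more pieces.

Then I will plot pseudo-haploid mismatch rates along the chromosomes, widening 1 Mb windows until the standard error is well below 0.25b, where b is the tomb's average for unrelated pairs. Sisters should move among b, 0.75b and 0.5b, while a mother and daughter stay near 0.75b.

If the plots agree, they outrank k0. Otherwise I will write "first degree, type unresolved." Identifying a mother would then require evidence from their other relatives.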